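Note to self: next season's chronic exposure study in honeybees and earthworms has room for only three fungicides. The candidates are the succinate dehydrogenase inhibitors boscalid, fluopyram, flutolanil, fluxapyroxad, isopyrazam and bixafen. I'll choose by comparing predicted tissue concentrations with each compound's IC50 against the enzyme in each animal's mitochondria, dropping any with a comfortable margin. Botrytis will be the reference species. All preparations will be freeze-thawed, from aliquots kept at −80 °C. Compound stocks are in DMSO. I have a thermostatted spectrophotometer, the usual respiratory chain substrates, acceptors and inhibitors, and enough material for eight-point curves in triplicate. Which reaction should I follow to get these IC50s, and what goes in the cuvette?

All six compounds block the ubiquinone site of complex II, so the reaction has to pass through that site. Where should the quinone for that site come from? The familiar DCPIP assay supplies decylubiquinone, which competes with the fungicide. Under simple competition, the IC50 is the binding constant multiplied by one plus the ratio of quinone to its Km. Added quinone therefore tends to widen your margins, and could make you drop a hazardous compound. I cannot calculate the shift, and it need not be equal in bee and worm.

Thawed membranes retain their own quinone, which is closer to what the fungicide faces in tissue. Complex III can pass electrons from that pool to added cytochrome c.

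I would follow succinate:cytochrome c reductase at 550 nm, with no added quinone or antimycin. Use 20 mM phosphate at pH 7.4, 0.1 mM EDTA, 10 mM succinate, 1 mM cyanide and 3 µM rotenone. Preincubate with succinate, then fungicide at constant DMSO, start with 50 µM oxidized cytochrome c, and subtract the rate with 20 mM malonate.

Load each preparation to a similar uninhibited activity. Repeat the titration with 20 mM glycerol-3-phosphate replacing succinate, to see whether complex III contributes to the inhibition. I am confident this suits your decision, though enzyme margins only roughly predict chronic toxicity.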